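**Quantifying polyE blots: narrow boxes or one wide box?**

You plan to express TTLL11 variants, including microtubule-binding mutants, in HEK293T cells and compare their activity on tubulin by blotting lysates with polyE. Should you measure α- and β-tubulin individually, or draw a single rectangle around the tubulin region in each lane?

Measure them individually. In these lysates, polyE also stains an unidentified band between α and β. It persists with the binding mutants I594W and R601E while tubulin glutamylation falls markedly, so a wide rectangle can make a defective enzyme look active on tubulin.

1. Load empty vector, wild type, catalytically dead E441G and I594W beside your variants, with similar enzyme expression.
2. Separate the subunits on a 10% gel at pH 9, made from a stock of 40% acrylamide and 0.54% bis, with 0.1% SDS (Sigma L5750).
3. Probe with polyE, and locate each subunit with its own antibody. The first polyE band below α may not be β.
4. Box α, the middle band and β separately.
5. Check that α and β fade with I594W, though they need not vanish, while the middle band stays. If I594W resembles wild type, recheck band assignment and expression.

Subtracting control lanes cannot remove middle-band signal that depends on active TTLL11. Leave that box out, and report α plus β polyE signal divided by your loading signal.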